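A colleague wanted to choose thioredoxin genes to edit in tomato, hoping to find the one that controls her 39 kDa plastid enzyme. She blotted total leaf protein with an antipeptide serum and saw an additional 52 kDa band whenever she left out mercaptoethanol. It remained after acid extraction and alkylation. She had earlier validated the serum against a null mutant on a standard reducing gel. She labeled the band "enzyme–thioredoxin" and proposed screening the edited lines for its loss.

The screen should wait, because its readout may not contain the enzyme. The first candidate for this band is the Rubisco large subunit (RbcL), which dominates leaf protein at 50–55 kDa and can attract more nonspecific signal when reductant is omitted. Her validation covered only reduced samples, so it does not apply to the lanes that matter. The size match is weak support, since an enzyme this large plus any thioredoxin falls near RbcL. Alkylation preserves thiol states but says nothing about which protein the serum detects. An edited line with less Rubisco could even be scored as a hit.

I recommend the following work.

1. She should extract wild-type and null leaves with the same thiol trapping, and divide each extract into reduced and unreduced portions.
2. She should stain the membrane for total protein and superimpose the serum signal. A band matching RbcL in position and shape counts as background for now.
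3. She should examine the unreduced null lane, which matters most. If the band is there, it is off-target. Were the mutant unavailable, she could use preimmune serum, an unrelated antibody and secondary antibody alone on unreduced samples, or remove Rubisco.
4. She should see whether the wild-type monomer diminishes as the upper band emerges. An unchanged monomer favors background, though unequal transfer or detection makes this inconclusive.
5. She should choose genes to edit on this basis only if the band proves to contain the enzyme.

For now, her report should say that a band near 52 kDa appeared without reductant, may reflect nonspecific detection of RbcL, and was not assigned to the enzyme.

This behavior has been described for very few antibodies, without independent confirmation of the band's identity, and a genuine complex could run in the same place. Even an off-target result leaves redox control possible. An internal disulfide, for example, usually gives a slightly faster monomer that reduction eliminates.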